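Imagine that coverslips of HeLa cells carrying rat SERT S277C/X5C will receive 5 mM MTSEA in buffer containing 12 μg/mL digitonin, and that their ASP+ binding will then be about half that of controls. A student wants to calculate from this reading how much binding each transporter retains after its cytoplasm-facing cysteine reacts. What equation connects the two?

The measured signal is the sum of binding by modified and unmodified transporters. Assume that each molecule contributes independently. If a fraction f is modified and retains relative binding r, the normalized signal is B = (1 − f) + fr, so r = 1 − (1 − B)/f.

It is tempting to set f = 1 because the reagent is plentiful, which gives r = 0.5. Yet f = 0.5 and r = 0 give the same reading. For this construct the second description is right: at 12 μg/mL digitonin, poor permeabilization leaves transporter unmodified, while full modification abolishes binding.

To make B report r, bring f to one by applying MTSEA with 25 μg/mL digitonin for five minutes at 22 °C. Wash and measure membrane ASP+ binding, since this dose nearly abolishes uptake. Subtract the 10 μM fluoxetine background and divide by the corrected signal of MTSEA-free cells given equal digitonin. Run a reagent series with the X5C parent alongside, expecting it to react a few hundred times more slowly.

The student should attribute the half signal to incomplete access and measure at 25 μg/mL.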